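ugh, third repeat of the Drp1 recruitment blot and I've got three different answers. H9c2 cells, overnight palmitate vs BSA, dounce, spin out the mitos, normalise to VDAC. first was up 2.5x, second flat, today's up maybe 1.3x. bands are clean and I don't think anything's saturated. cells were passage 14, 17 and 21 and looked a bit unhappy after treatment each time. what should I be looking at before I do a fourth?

I'd suspect the palmitate first, since variable complexing changes the effective dose, and overnight treatment leaves you fractionating dying cells. Make one clear batch at about 3:1 with fatty-acid-free BSA and freeze aliquots. Check viability at 4, 8 and 16 hours, then use a time before it drops, matching passage and confluence.

Next is fractionation, because Drp1 comes off mitochondria easily and cytosolic carryover adds signal. Reprobe your three blots for GAPDH and compare VDAC with Ponceau. If GAPDH tracks Drp1, blame the prep, and standardise strokes, washes and time on ice. Damaged mitochondria might also be lost in the spins. To check, blot Drp1 and VDAC in total lysate and every fraction, including the debris pellet, for both treatments.

If it still wanders, score Drp1 puncta on TOM20-stained mitochondria in fixed cells. Your results could also just be a modest increase plus ordinary noise, so decide the number of repeats beforehand.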